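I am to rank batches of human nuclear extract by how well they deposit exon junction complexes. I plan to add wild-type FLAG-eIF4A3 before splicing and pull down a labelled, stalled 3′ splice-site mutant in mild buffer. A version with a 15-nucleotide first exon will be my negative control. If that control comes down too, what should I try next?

I would want harsher conditions, and my instinct is to crosslink first to protect the signal. That assumes a loss I haven't measured. A treatment can wreck most of a sample and spare the small part an assay needs. Spiders kept for years in 95% ethanol can still yield thousands of RNA sequences, probably because dehydration slows decay and overlapping fragments suffice.

My durable part is eIF4A3 locked around RNA by MAGOH–Y14. The short exon has no room for that, so its band would reflect recruitment, probably through spliceosomal proteins. Staying with mild buffer would overrate the batches.

The locked complex is known to withstand 1% Empigen BB uncrosslinked, while recruited eIF4A3 comes off. So I'll split each reaction and include Empigen during binding and every wash of one half. The short control should fall to background while the full-exon RNA remains. I'll rank on that recovery, corrected for input and tag-only background, and confirm with FLAG-Y14, which also holds in Empigen.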